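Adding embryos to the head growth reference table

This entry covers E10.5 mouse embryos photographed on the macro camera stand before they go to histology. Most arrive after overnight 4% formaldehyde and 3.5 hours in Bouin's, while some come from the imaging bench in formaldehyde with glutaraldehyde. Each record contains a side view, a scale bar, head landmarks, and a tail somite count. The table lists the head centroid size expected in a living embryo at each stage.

1. Sort records by fixative before averaging. Bouin's can reduce linear head size by 26–27%, against roughly 2–8% for the glutaraldehyde mixtures, so a general 10–20% correction suits neither.
2. Divide Bouin's centroid sizes by 0.735. A reading of 2.5 mm becomes about 3.4 mm. Simply adding the lost percentage undercorrects, because that percentage refers to the larger, fresh head.
3. For unscanned embryos fixed overnight in 4% formaldehyde, divide by 0.95 if the mixture contained 5% glutaraldehyde, or about 0.97 if it contained 1%. Each recipe retains a different fraction.
4. Confirm these defaults locally, since the evidence is sparse and inconsistent across labs. Split a litter among the fixatives, photograph each embryo submerged in the same pose before and after fixation, and divide each fixed mean by its fresh mean. Repeat whenever the stage or schedule changes.
5. Enter the reading, factor, and rounded estimate so that others can revise the conversion.
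6. Flag specimens previously scanned in air for a separate shape check. Even nearly full-sized heads can be distorted, particularly with 1% glutaraldehyde.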